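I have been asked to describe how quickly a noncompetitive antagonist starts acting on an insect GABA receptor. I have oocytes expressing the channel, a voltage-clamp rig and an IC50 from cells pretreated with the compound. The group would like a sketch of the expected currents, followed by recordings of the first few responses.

I should record first contact directly and leave its direction open. Slow binding tempts me to sketch an unchanged first peak, but an allosteric antagonist can potentiate before it inhibits. On unexposed Drosophila RDL, 100 nM lotilaner arriving with 1 μM GABA lifts the first peak to roughly 130%, and only later peaks drop to roughly 70%. Evidence beyond that case is lacking, so my compound needs its own test.

I'll find the GABA EC10 and work at or below it, leaving room for an increase. Each fresh cell gets five 30-second control pulses at one-minute intervals, then two to five with drug and GABA together. I'll express each peak and final current as a percentage of its counterpart in the last control pulse. Averaging pulses could cancel opposite effects, so they stay separate.

Fipronil should inhibit immediately, and a pure inactive enantiomer should stay within about 10% of control. Potency belongs in other cells, with about 75 seconds of preincubation per concentration and GABA near EC50.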